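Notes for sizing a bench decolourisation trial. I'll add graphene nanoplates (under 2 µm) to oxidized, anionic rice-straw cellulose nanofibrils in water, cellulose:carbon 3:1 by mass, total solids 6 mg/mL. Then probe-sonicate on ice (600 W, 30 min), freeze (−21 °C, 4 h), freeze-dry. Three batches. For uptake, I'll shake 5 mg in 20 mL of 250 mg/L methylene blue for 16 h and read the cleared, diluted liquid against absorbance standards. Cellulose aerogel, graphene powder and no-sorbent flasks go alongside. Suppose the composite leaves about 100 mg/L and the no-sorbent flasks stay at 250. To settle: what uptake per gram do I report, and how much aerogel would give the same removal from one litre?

Your depletion method comes from sorbents such as activated carbon powder, and it relies on the solid wetting, exposing its surface and separating cleanly. Hydrophobic graphene could fail on the first two by clumping. However, charged cellulose nanofibrils are good graphene dispersants, and you have a threefold excess plus strong sonication. Freeze-drying then holds the plates in a porous, wettable network, with 16 hours for dye to enter. Residual clumps are unlikely to dominate uptake.

Separation could matter if the aerogel sheds fine material. But suspended carbon or dyed fibrils would mostly add absorbance, understating removal, and after clearing and the large dilution needed, that should be small against a 150 mg/L drop. Your unchanged blanks exclude appreciable loss to glass or fading.

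The composite removes 150 mg/L × 0.020 L = 3 mg of dye with 5 mg of solid, so report 600 mg per gram of composite, at 16 hours and about 100 mg/L residual dye. For the same 60% removal from one litre at 250 mg/L, use 0.25 g of aerogel with comparable piece size, mixing and contact time.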